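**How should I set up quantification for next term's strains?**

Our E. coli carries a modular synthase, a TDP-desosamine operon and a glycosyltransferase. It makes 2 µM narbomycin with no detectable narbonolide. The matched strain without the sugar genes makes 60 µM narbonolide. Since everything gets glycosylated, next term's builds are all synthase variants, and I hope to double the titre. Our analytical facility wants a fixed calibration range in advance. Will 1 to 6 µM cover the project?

**Best answer**

Numbers like yours arise when adding sugar genes depresses polyketide output itself, so the little aglycone still made is all converted. Sugar metabolism can therefore be your best target, which changes both your builds and your range.

Divide molar glycoside plus leftover aglycone by the aglycone made without sugar genes: R = (2 + 0)/60. The reciprocal, 30, indicates rough headroom, though it is no forecast.

Put your first effort into inactivating rmlC, wecDE and vioAB, where present. They divert the precursor TDP-4-keto-6-deoxy-D-glucose. Keep rmlA and rmlB, which make it. This can give around tenfold, whereas a synthase tweak tends to give under twofold. Then try extra sugar gene copies, followed by your variants.

Ask the facility to cover 1 to 60 µM, or up to 200 µM for combined changes, by running your usual dilution plus further tenfold and hundredfold dilutions. Each compound needs its own calibration and recovery check.

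The evidence for the size of the gain is narrow, so compare each strain with its parent in biological triplicate.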